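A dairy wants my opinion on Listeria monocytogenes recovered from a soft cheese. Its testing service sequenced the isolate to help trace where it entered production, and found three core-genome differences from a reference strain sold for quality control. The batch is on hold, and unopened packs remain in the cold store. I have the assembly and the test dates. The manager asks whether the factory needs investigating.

Most people would start by blaming the testing service's control, and that may prove right. But I know that descendants of Salmonella ATCC 14028 circulate in food and animals while still matching laboratory stocks. Closeness to a control therefore cannot establish contamination by itself. That evidence concerns one Salmonella lineage, so I must check whether anything similar holds for this Listeria.

I will begin by asking whether any handling laboratory keeps the matching strain and worked with it alongside the cheese. Then I will review the sources, dates and places of its closest database relatives, verifying key records with the submitters. Recovery by independent laboratories that do not use the strain would support real circulation. Without that, I cannot claim it circulates.

I will also compare the whole assembly, cleared of stray DNA, with the reference. Engineered markers would indicate laboratory origin, new natural plasmids or prophages would lean the other way, and having neither would decide nothing.

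Unopened packs should go to a second laboratory, because sequencing the same isolate again cannot test its origin. Meanwhile, I will advise keeping the hold and treating the factory as a possible source.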